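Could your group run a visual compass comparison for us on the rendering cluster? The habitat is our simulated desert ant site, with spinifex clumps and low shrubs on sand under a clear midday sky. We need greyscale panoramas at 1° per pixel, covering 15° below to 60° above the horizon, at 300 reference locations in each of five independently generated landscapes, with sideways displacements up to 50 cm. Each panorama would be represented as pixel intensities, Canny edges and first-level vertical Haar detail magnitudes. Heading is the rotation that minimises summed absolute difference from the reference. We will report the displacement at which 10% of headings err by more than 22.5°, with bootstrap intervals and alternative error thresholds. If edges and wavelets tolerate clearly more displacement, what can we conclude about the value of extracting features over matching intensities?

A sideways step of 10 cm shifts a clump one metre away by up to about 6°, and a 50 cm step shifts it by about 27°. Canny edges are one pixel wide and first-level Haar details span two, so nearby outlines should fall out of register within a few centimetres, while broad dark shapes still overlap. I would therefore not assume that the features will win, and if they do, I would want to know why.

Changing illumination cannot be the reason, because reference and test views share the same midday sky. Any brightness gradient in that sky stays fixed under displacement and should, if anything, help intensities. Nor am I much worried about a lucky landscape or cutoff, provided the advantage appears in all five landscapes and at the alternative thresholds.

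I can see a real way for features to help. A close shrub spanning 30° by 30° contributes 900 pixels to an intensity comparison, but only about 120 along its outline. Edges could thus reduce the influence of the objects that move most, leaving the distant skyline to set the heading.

Yet why should those 900 pixels cost so much? Each counts in proportion to its contrast, and much of a close shrub stands against bright sky. If the sky were dark, a misplaced dark shrub would cost far less, and the match would be less compelled to follow it. Edges and Haar details both blank the sky automatically, so they could win through that side effect alone.

We can separate the explanations cheaply. I would use the renderer's sky mask to set those pixels to zero in every panorama, leave all other intensities as they are, and score this version alongside your three. Since zero is only a convenient value, I would confirm that it lies closer to the vegetation's brightness than the original sky did.

Without that baseline, you could not conclude that extracting features is better than matching intensities. Should the masked pixels catch up, sky suppression is sufficient for the gain. Should the features stay ahead, you have evidence of their value in this habitat at 1° per pixel.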